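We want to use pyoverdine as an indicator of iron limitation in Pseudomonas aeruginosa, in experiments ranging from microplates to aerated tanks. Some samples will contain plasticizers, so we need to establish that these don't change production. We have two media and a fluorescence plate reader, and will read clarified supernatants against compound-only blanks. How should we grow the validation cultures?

Most people would worry about light scattered by undissolved plasticizer, but your clarification and blanks address that. I'd look at whether one setting will be asked to vouch for many. Results with a common origin can repeat its quirks. In protein selections, every winner may share a useless mutation that already dominated their library, possibly after a cloning bottleneck.

If you grow everything in plates, the well is that common origin. It may limit production, perhaps through oxygen supply, and hide inhibition that you would later misread as better iron availability.

Plate negatives can hold in two media even for compounds that strongly reduce pyoverdine in flasks. Validate each plasticizer in both formats, using 5 mL in 50 mL flasks at about 180 rpm. Match inoculum, medium, solvent and temperature, and run three biological replicates with separate controls for each format. Accept no interference in these two formats only if both confidence intervals exclude a meaningful change in signal per unit density, and repeat the check in your tanks before relying on it there.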